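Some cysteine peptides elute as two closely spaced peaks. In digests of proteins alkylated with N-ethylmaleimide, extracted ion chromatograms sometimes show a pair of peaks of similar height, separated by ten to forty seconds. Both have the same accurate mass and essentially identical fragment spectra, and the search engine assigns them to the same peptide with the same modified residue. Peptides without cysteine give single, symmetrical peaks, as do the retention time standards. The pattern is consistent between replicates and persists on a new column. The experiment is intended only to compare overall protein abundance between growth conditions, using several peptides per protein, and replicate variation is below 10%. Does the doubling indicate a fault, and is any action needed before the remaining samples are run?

There is no fault, and the remaining samples can be run unchanged. Reaction of N-ethylmaleimide with cysteine creates a new stereocentre, so each labelled peptide forms two diastereomers in similar amounts. These have the same mass and essentially identical fragments, but often separate slightly on a reversed-phase column.

The only thing worth checking is that the software integrates the pairs consistently, ideally summing both peaks. If it picks different peaks in different runs, widen the integration boundaries or exclude those peptides from quantification, which costs little with several peptides per protein. Either can be done after acquisition, and replicate variation below 10% suggests that any effect is small. Keep the same alkylation reagent and gradient throughout so that the samples remain comparable.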